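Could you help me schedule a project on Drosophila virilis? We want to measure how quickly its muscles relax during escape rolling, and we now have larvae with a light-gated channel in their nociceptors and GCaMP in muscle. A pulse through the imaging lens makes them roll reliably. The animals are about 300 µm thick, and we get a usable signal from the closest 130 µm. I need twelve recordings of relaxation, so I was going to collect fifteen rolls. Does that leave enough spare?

Fifteen will probably leave you well short. Your section covers less than half the body, so each roll shows muscles either entering the C-bend or leaving it. In D. melanogaster, larvae roll toward nociceptive input, and stimulating through the lens puts contraction in view about four times in five. If your species behaves similarly, fifteen rolls will supply only two or three recordings of relaxation.

Provisionally allow six rolls for each one you need, or about 72 in all. That estimate rests on a single preparation in another species, so treat your first sessions as a pilot. Label every roll as contracting or relaxing before discarding any, calculate the relaxing fraction p, and revise the total to 12/p. Log rotation direction in its own column, because an even clockwise and counterclockwise split can accompany very uneven views.

If you can target the equivalent of the Goro command neurons, try driving those instead. They give both views in melanogaster, although you would need to measure your own yield. With either trigger, calculate relaxation times only from muscles emerging from the bend.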